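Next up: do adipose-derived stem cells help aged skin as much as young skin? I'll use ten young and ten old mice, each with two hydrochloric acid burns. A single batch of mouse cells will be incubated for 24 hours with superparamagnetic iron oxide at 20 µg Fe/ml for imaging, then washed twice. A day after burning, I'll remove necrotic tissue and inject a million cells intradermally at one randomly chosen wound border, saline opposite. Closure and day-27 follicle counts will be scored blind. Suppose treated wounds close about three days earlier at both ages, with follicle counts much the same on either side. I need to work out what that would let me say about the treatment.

Each mouse supplies its own control, so age, general health and baseline healing largely cancel within each pair of wounds. Both sides receive debridement and an injection, and the single cell batch keeps donor quality constant across ages.

One thing that does not cancel is the iron, which only the treated wound receives. At a rough loading of 5 to 20 pg per cell, the injection carries 5 to 20 µg, comparable to the iron in a few tens of microlitres of blood. This labelling concentration is generally well tolerated, and washing removes most free particles. To explain the result, that small, mostly intracellular dose would have to accelerate closure by three days, which is unlikely. Excess iron would more probably hinder healing.

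Cells or their secreted factors could also reach the saline wound, perhaps to different degrees at each age. However, intradermally injected cells mostly remain and act locally, and any spillover would shrink the measured benefit rather than create it.

The comparison between ages needs more care, because old mice will probably heal more slowly. Three days saved from an illustrative 18 is about 17%, whereas three from 24 is about 13%. That affects the phrase "as much" without removing the benefit. Ten mice per age may also leave a modest difference unresolved, so the confidence interval on the difference between the two paired effects should set the limit on any claim of equality.

The result would support saying that these labelled adipose-derived cells speed acid-burn closure by about three days relative to saline in both young and old mice, with no evident loss of absolute benefit in aged skin. The control closure times should be reported alongside. The follicle counts show no detectable improvement at day 27, so the supported claim is faster closure without evidence of enhanced follicle regeneration.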